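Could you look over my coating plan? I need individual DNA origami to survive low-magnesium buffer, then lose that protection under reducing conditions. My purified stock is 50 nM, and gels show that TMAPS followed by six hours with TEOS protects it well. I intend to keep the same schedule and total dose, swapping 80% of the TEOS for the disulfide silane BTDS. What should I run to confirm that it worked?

A quick stability gel could pass a shell that never opens. The remaining TEOS can dictate the coating's behavior, apparently by building an uncleavable network before the bulkier BTDS contributes much.

Drop TEOS completely, and raise both dose and time, because several hours with BTDS will not protect your origami.

1. Calculate each silane amount as origami concentration × volume × nucleobases per origami × molar excess.
2. Prime your stock with sixfold TMAPS, add undiluted BTDS at 125-fold excess, and rotate for four days.
3. Give half fresh 10 mM glutathione for three hours, leave half unreduced, and wash both.
4. Move them into magnesium-free Tris-acetate-EDTA for three hours or more, beside bare and TEOS-coated origami.
5. Run your gel. Only the bare and reduced BTDS samples should break down. If unreduced BTDS fails too, coat longer with more precursor.

The warning about blends comes from limited work on crystals, and other labs' experience is mixed. Put your proposed mixture through steps 3 to 5 to see whether it applies to you.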